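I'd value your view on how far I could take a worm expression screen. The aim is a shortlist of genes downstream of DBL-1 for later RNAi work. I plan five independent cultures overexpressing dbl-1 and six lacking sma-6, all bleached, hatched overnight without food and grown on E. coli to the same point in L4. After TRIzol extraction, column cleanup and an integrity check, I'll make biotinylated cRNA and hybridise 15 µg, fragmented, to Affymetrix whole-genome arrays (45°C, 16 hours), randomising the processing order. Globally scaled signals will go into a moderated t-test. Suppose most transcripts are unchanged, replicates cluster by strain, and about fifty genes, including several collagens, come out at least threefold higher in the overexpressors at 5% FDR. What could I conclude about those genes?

Let's follow a worm through. It hatches without food, arrests in L1, then feeds and moves through its moults. Both strains share that history, and TRIzol ends it quickly. But its collagen transcripts rise and fall with each moult, so could we be catching the strains at different phases? A few hours could give threefold differences. However, we're matching the point in L4, and such an offset should shift hundreds of oscillating genes in both directions. About fifty increases against a largely unchanged background makes that an unlikely main explanation.

Next the RNA is copied, labelled and hybridised. Could that invent the differences? Each transcript meets the same probes in both strains, so sequence biases cancel, and processing order is randomised. Global scaling is sound when most transcripts are unchanged, and saturation would compress differences without reversing them.

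We can therefore call these genes good candidates for positive regulation by DBL-1 signalling through SMA-6, with collagens fitting its role in body size. That is enough for your RNAi shortlist, allowing for a few false positives. We haven't shown that they are direct Smad targets or affect size, and without wild type we can't say whether they rise with excess ligand, fall without the receptor, or both.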